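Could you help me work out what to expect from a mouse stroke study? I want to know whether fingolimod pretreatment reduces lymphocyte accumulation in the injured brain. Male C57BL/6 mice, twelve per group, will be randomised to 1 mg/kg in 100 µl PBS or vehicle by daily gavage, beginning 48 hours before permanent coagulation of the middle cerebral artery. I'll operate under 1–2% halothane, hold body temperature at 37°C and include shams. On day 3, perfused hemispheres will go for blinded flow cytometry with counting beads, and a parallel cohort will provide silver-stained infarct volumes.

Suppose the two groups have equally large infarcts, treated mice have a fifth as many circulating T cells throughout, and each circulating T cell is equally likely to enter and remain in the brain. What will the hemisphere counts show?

Fingolimod is well absorbed by mouth and is phosphorylated in the body to a form that causes lymphocytes to internalise their S1P1 receptors. Without these receptors, the cells cannot follow the signal that leads them out of lymph nodes. Blood counts fall within hours, so your 48-hour pretreatment establishes the reduction before the artery is closed. At the other end of the experiment, counting beads convert flow cytometry events into absolute cell numbers, so a change in T cells can be read independently of changes in microglia or neutrophils.

The number of T cells accumulating in the brain depends on how many circulate and how likely each is to enter and stay. You have cut the first to a fifth while holding the second constant, and the infarcts are the same size.

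Blood left in the vessels could mimic this difference, since it too would contain fewer T cells in treated mice. However, perfusion removes most of it, and the shams show what background remains. The few T cells present before treatment should also be a small contribution beside three days of recruitment into an infarct.

**Expect the injured hemispheres of treated mice to contain about a fifth as many recruited T cells, a reduction of roughly 80%.** For illustration, if vehicle mice have 5,000 T cells above sham levels, treated mice should have about 1,000 above theirs. Sham and opposite hemispheres should contain few in either group. Total lymphocytes need not fall by the same factor, because NK cells, for example, are less affected by the drug.

With twelve mice per group, a fivefold difference should stand out against ordinary variation. It would mean that fingolimod reduces T cell accumulation by reducing the supply from the blood, with no accompanying reduction in day 3 infarct volume in this model.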